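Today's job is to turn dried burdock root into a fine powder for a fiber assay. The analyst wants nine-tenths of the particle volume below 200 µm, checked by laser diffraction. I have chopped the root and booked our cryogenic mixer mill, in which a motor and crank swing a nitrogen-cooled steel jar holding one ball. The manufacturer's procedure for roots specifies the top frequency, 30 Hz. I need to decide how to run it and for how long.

Is there any reason to distrust top speed? There would be with a magnetically driven impactor, where a middle rate can grind finer, possibly because rapid field reversals cut the stroke short. My jar is moved by a crank, however, so it travels its full distance at every frequency, and no switching field drives the ball. That concern does not apply. I will precool, run at 30 Hz as recommended, and measure size after successive grinding periods, cooling between them. The shortest time that meets the analyst's specification becomes our setting.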